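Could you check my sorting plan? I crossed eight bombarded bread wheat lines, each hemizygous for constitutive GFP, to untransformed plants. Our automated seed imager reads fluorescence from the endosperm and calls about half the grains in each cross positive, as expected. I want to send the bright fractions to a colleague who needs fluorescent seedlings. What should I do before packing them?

Normally one ships the bright fraction as it is, but the imager reads endosperm, which can glow while the seedling stays dark, even with a constitutive promoter. Expect roughly a tenth fewer expressing seedlings overall, and none from an occasional event. A tidy 1:1 split cannot exclude this.

Germinate embryo halves from bright and dark grains of every cross, keeping each linked to its reading. Multiply each batch size by the fraction of its tested bright grains that gave fluorescent seedlings. Send several lines that agree well, and have your colleague select on seedling fluorescence.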